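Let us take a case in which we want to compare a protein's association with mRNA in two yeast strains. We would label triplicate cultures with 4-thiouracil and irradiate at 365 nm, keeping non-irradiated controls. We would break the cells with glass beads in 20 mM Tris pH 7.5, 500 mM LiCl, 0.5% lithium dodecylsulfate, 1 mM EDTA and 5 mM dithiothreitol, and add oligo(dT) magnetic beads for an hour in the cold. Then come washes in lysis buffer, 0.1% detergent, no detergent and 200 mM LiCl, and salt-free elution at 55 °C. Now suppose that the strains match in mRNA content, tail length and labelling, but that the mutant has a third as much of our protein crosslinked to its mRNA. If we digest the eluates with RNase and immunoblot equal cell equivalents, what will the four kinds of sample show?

Your blot will report protein that stayed with polyadenylated RNA through a denaturing purification. RNase then trims the attached RNA, so the protein should run as a band at or slightly above its usual size. The question is whether anything besides crosslinking could set that band's strength.

One concern is that lithium dodecylsulfate might weaken capture on oligo(dT). However, it unfolds proteins by binding hydrophobic regions, and as an anion it has little affinity for nucleic acid. The 500 mM LiCl screens the phosphate charges and stabilises A–T pairing, while the lithium salt of the detergent stays soluble in the cold. The duplex should hold until you remove the salt and warm it. Even a modest loss would affect both strains equally, given their matching mRNA and tails.

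The other concern is that uncrosslinked protein might stick to the RNA or beads, adding a background that compresses the difference. To matter, it would have to approach the mutant's signal, which is unlikely after washing in detergent and high salt. Your non-irradiated samples measure this directly: a protein that was merely sticking would appear with or without light, whereas one that never contacted mRNA should be absent from all four kinds of sample.

I expect a clear band from the irradiated reference strain, a band about one third as strong from the irradiated mutant, and little or nothing from either non-irradiated control, provided the exposure is in the linear range. Only a small fraction of the total protein will be crosslinked, so the eluate bands will be much weaker than the same cell equivalents of input. Running those inputs alongside will tell you whether the mutant has less of the protein overall or less crosslinking per molecule.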